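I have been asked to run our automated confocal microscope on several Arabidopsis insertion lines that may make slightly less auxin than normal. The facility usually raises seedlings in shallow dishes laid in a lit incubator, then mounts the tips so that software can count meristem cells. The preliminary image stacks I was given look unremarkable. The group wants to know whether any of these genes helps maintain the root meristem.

My first thought was to image more tips, but better counting cannot find damage that never developed. I need to change how the seedlings grow. Flat in the light, even wei8 (taa1) roots look fairly normal. Kept upright through three dark days and then four of continuous light, they lose their sense of direction and their meristems degenerate, as I would ordinarily expect of wei8 tar2. The reason is unknown, although partial rescue by genetically increased auxin production points to a shortage.

I will therefore use replicate square plates, each carrying a surface-sown row of wild type, wei8 and the insertion lines. MS with 1% sucrose and about 1% agar will do. After three days at 4°C and two hours of light, they go into a rack at about 22°C for the three dark and four light days. They must stay vertical throughout.

Mounting destroys the growth paths, so I will photograph the plates first. For each root I need its length and its vertical growth index, the depth of the tip below the base divided by length. Wandering pulls that below one. Then I can stain with propidium iodide and collect stacks, recording meristem size and the proportion degenerated. I must inspect tips the software rejects, since those could be the collapsed ones.

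Before trusting a negative, I want straight, organized wild type and clearly damaged wei8. The support for upright growth is mainly pictures of that one mutant, so I need to see how often it responds here. Failing that, I will vary orientation and lighting until I find the best separation of the controls.

A collapsed meristem need not mean a second mutation, but it could reflect transport or signaling. I will follow up with rescue or auxin measurements on identically grown roots, and put orientation and light history in every legend.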